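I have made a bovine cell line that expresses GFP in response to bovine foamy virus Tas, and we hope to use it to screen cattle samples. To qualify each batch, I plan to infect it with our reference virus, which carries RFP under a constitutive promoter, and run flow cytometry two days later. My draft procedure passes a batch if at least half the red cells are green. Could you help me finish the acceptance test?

Requiring most marked cells to respond is the natural test, but it blames the indicator for genomes that never make Tas. Silent or defective genomes can still express constitutive RFP, so a sound batch might show only about one green cell in ten red ones. Treat that as a rough starting value, since it comes from limited evidence and may not hold for the bovine virus.

First, base acceptance on an unrelated vector expressing linked RFP and bovine foamy virus Tas from a constitutive promoter. Most red cells should become green. This establishes responsiveness, although infection may supply less Tas.

Next, run your reference virus at low multiplicity several times to establish your own range for the red fraction f and its green share p. Collect k/(f × p) cells. With f = 0.025 and p = 0.1, 160,000 cells provide 400 double positives and about 5% relative error.

Track both RFP titer and share. A Tas-linked reference virus would hide inactive infections, so a batch that suppressed Tas expression could lose titer while retaining excellent overlap. Finally, report GFP counts as active infections only.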